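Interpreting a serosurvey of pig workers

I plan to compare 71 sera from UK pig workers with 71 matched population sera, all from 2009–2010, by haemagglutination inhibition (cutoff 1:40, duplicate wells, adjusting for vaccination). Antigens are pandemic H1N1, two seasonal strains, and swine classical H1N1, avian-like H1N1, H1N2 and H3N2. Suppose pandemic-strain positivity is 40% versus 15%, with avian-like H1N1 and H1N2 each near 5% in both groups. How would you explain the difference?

Haemagglutination inhibition detects antibodies that block receptor binding by haemagglutinin, and related H1 viruses can cross-react. Could antibodies to pig viruses therefore be masquerading as pandemic antibodies? If so, workers should react at least as often to the viruses that induced them. Yet avian-like H1N1 and H1N2, the established H1 viruses in UK pigs then, sit near 5% in both groups and cannot account for a 25-point gap. Classical swine H1 is a closer relative, but it had been displaced from UK herds well before 2009, making it an unlikely source. Titres against it would be expected to rise after pandemic infection anyway.

With vaccination accounted for, the best explanation is that pig workers were infected with pandemic H1N1 more often. Roughly 28 versus 11 positives gives a prevalence ratio of about 2.6 and a crude odds ratio near 3.7, unlikely to be chance. The virus entered UK herds in 2009, so occupational exposure is plausible, although serology cannot identify whether a pig or a person infected any given worker.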